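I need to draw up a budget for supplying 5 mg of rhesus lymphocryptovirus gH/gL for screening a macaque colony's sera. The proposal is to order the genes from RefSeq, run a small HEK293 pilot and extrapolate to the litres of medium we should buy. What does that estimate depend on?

My whole budget rests on the pilot yield, so I must choose the gH sequence before measuring anything. The NC_006146.1 version reportedly gives far less protein from mammalian constructs than the one in PX501811, an infectious clone of the same strain. Using it could commit us to needless litres. Their small, in-frame difference near residue 614 would pass the supplier's quality checks, so I'll compare my translated design with PX501811 there myself. I'll pilot the PX501811 version, then divide 5 mg by its purified yield per litre.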